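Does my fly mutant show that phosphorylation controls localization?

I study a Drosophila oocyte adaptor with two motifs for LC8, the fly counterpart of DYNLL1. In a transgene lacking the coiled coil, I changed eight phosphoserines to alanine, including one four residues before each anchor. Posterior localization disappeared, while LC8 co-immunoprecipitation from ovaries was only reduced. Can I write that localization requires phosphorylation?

Weaker bands can arise when alanines alter the strand LC8 holds, which extends upstream of its anchor. Two mild defects may together ruin localization without the coiled coil, so your claim is premature. Rebuild the mutant, sparing each anchor, at least five preceding residues and a couple following. Mutate the two spared serines separately, individually and jointly. Compare binding and localization with parental and anchor-disabled transgenes, all lacking the coil. This reasoning rests on one mammalian protein pair, so test unphosphorylated fly fragments for a direct binding loss.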